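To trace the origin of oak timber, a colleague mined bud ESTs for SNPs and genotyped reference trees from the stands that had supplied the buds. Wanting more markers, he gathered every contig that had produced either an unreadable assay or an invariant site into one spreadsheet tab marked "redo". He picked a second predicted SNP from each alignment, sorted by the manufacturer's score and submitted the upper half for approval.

Split that tab before ordering. An unreadable assay probably met a local obstacle, so another site beyond its oligos is about as promising as one on a fresh contig. An invariant site suggests unreliable reads or a rare haplotype, which may underlie the second prediction too, however well it scores. Take unreadable and fresh contigs first, and invariant ones only to fill leftover space. Expect the first two groups to deliver roughly half as many markers again per assay. That estimate is tentative, so track usable markers per assay separately for each history.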